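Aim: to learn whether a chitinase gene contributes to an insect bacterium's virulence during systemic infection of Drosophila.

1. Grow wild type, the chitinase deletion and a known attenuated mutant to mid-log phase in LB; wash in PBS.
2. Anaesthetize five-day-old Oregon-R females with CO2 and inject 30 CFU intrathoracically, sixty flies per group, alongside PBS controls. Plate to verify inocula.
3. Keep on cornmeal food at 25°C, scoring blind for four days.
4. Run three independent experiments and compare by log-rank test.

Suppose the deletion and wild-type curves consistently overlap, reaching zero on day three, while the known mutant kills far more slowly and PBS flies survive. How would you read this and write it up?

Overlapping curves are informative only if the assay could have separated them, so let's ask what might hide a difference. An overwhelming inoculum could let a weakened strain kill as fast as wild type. Thirty cells sounds like very few, but we should judge a dose by its outcome, and no wild-type-infected fly survives this one. The healthy PBS controls tell us that infection is responsible. If the bacteria have capacity to spare, losing a modest aid against host defences could leave the curve almost unchanged.

Does the known mutant exclude that? It kills far more slowly, so it establishes sensitivity only to a large defect. Smaller contributions should matter most when the contest is close, and we have not tested such a dose. Three repeats at 30 CFU would simply reproduce any saturation.

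We should write, “No difference was detected at this fully lethal dose,” and leave the gene's role open. Next we lower the inoculum until a few flies survive wild type, trying about 10 CFU first, where almost none would escape inoculation by chance. We then compare the strains there and at 30 CFU, with sixty flies per group and matching plate counts, since a small shortfall could mimic attenuation.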